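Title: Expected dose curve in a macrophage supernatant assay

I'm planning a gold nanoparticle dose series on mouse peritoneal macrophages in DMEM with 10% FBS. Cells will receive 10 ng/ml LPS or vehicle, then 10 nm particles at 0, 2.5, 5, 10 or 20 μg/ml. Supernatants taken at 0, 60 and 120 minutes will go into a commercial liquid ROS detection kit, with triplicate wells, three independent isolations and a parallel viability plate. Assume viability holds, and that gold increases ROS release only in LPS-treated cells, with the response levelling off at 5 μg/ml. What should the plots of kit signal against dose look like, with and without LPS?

Your kit will see the particles as well as any released oxidant, because 10 nm gold barely settles in two hours. Could gold and LPS generate signal without cells? Gold surfaces can catalyse probe oxidation, but serum coats them, and that chemistry should also appear without LPS. At 10 ng/ml, LPS is negligible beside several mg/ml of serum protein, so an LPS-dependent chemical artefact is unlikely.

Gold also absorbs near 520 nm, with an absorbance of roughly 0.3 to 0.4 per centimetre at your top dose. After typical dilution into reagent in a microplate, that might remove roughly 10% of a green fluorescent signal or add a small colorimetric offset. This could tilt a plateau but is unlikely to erase a clear response. Your time-zero samples will show any offset, and a peroxide standard spiked with gold will show any attenuation.

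At 60 and 120 minutes, expect the LPS curve to start at its LPS-only level, rise through 2.5 μg/ml, and stay approximately level from 5 to 20 μg/ml. Without LPS, expect a low, approximately flat line. At time zero, both should be near background. A slight high-dose tilt shared by both curves would suggest optics rather than biology.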